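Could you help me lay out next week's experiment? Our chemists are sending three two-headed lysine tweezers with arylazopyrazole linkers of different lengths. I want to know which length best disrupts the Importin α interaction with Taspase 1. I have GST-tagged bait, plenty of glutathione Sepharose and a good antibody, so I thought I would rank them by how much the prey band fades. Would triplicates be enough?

Replicates cannot rescue this ranking. Most tweezers of this family bind the Sepharose itself, which probably hides real inhibitors. Before believing any band, incubate bait-free beads with prey, with and without compound, and wash. Persistent yellow or compound-dependent retention rules that pull-down out.

Compare your linkers in solution. Mix each tweezer with labelled Taspase 1 loop first, then follow fluorescence anisotropy while titrating Importin α to saturation. Rank by the fold increase in apparent KD over solvent. Since the loop may be easier to inhibit, choose your linker after a bead-free confirmation with whole Taspase 1.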